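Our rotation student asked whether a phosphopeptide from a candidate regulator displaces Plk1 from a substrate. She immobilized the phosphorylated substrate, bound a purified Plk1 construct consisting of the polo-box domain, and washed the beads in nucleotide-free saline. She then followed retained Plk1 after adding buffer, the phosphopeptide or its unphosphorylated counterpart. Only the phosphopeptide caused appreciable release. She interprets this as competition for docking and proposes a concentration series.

Washing can mislead when a kinase has stalled after catalysis with ADP bound. Losing that ADP lets added ATP bypass regulated exchange, which calls for preloading with ADP and magnesium. Her construct, however, contains only the polo-box domain, so it has no catalytic pocket and no ADP to lose.

Her interpretation is reasonable, and she should proceed with the same washes. She should titrate the peptide at a fixed incubation time, normalize retained Plk1 to bead-bound substrate and the buffer control, and report the concentration giving half-maximal displacement.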